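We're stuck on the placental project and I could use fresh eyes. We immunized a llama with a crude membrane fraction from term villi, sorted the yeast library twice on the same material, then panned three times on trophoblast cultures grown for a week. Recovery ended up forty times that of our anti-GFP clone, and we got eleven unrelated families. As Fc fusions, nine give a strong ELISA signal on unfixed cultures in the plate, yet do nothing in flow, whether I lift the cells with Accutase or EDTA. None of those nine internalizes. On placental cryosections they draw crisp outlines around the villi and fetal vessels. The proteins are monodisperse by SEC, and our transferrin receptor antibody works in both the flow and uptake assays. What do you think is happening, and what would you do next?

I think the nine recognize extracellular matrix, probably basement membrane. Crude villous membranes carry matrix, week-old cultures deposit it, and lifting cells leaves it on the plate. The outlines around villi and fetal vessels fit laminin, collagen IV, nidogen or perlecan, with fibronectin also possible. Your SEC and transferrin receptor controls argue against bad protein or assays.

Remove the cells from a culture with 20 mM ammonium hydroxide and 0.5% Triton for about five minutes, wash gently, confirm that matrix remains, and repeat the ELISA beside intact cultures and cell-free wells given the same coating and medium. Retained signal supports matrix binding, while signal in cell-free wells implicates coating or serum. Costain sections for collagen IV, expecting overlap beneath the trophoblast.

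Meanwhile, test the other two families by flow and uptake, since they may be your surface binders.

If you need more, return to the unsorted or earliest library. Deplete on decellularized trophoblast matrix in every round, including the first, since collagen alone lacks most matrix antigens. Rock the yeast on BSA-blocked matrix for two hours at 4°C, then transfer the unbound ones straight to live monolayers. Alternatively, transfer them to freshly lifted trophoblasts in suspension, sorting for yeast bound to labeled cells. Count the fraction of applied yeast recovered from cells and from matrix, and repeat until cell recovery clearly exceeds both matrix recovery and your controls. Track one matrix clone as a negative control, because beating anti-GFP doesn't establish surface binding. If only matrix binders return, boost the llama with intact trophoblasts or purified microvillous membrane vesicles and rebuild.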